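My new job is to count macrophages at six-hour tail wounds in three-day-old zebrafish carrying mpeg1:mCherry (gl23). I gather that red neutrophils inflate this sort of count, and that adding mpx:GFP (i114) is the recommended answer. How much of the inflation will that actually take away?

It takes away the whole contribution of the double-positive neutrophils, because I identify each one and move it out of the macrophage column. They should be about a seventh of all labeled cells, though that fraction isn't the overcount itself. With D double-positives and R red-only cells, counting red gives R + D, so the excess I remove is D/R relative to the corrected count. I'll image both reporters, look in single slices for outlines evenly filled with both colors, log those as neutrophils, and report R as my macrophages.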